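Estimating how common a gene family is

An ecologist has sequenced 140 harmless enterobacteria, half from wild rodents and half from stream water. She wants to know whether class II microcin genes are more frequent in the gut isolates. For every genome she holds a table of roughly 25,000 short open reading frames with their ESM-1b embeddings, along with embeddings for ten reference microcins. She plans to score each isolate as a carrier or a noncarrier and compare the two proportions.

Such tables arise by translating all six frames, retaining stretches of 30–150 residues, and averaging the model's residue vectors for each stretch. Almost every row is irrelevant, so a true microcin must outrank thousands of competitors before its host counts as a carrier.

The estimated proportions therefore depend on the distance metric. Cosine, the customary choice, can overlook a real member whichever reference is used. Carriers then become noncarriers, and unequal losses between habitats could create or erase a difference.

Instead, keep the vectors unnormalized and order the frames by increasing Manhattan distance, d = Σ|qᵢ − xᵢ|, where q is a reference and x is a frame. Euclidean distance behaves similarly, although unit normalization makes its ranking identical to cosine's. Shortlist frames in the top two for several references. Inspect their double-glycine-type leaders and nearby exporter genes, since false hits inflate prevalence.

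The supporting evidence is narrow, and laboratories disagree. Before counting, verify that the references retrieve one another among the five nearest hits in whole-genome backgrounds from both habitats, excluding self-matches. Only then score empty searches as "not detected," and treat positives as putative.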